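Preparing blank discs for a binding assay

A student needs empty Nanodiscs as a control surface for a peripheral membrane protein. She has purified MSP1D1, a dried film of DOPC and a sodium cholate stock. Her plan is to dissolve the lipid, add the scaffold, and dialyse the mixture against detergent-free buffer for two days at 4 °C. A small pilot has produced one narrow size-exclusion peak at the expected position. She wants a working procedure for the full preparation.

Most people would first repeat the pilot on a larger scale, keeping it cold throughout, and that is the correct choice here.

A fluid lipid does not always guarantee good assembly. When methyl-β-cyclodextrin is used to capture detergent, DOPC forms fewer and less uniform discs at low temperature, probably because the detergent disappears faster than the lipid can redistribute. Such reactions are best held at about 30 °C for 10–15 minutes and chilled afterwards.

The deciding detail in this preparation is the dialysis. Cholate leaves through the membrane over many hours, so there is no abrupt capture step. The ordinary rule of working above the lipid's phase transition applies, and DOPC meets it at 4 °C. The student can proceed as follows.

1. Dissolve the lipid film in buffered cholate, using at least two moles of cholate per mole of lipid, and mix until the solution is clear.
2. Add MSP1D1 at the lipid-to-scaffold ratio used in the pilot. Keep the final concentrations the same too, with cholate at about 20 mM or whatever level the pilot used.
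3. Let the mixture equilibrate on ice for 30–60 minutes.
4. Transfer it to dialysis tubing with a cutoff near 10 kDa, which retains the scaffold while letting cholate monomers pass.
5. Dialyse at 4 °C against several hundred volumes of stirred buffer, changing the buffer at least three times over the two days.
6. Centrifuge the recovered sample to remove aggregates, and load the supernatant on a cold size-exclusion column without detergent.
7. Follow absorbance at 280 nm, pool the centre of the disc peak, and keep the pool refrigerated.

The peak should match the pilot in position and shape. If an early shoulder appears, the lipid-to-scaffold ratio and the completeness of dialysis are the first things to check. Nothing in this plan calls for an added warm incubation.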